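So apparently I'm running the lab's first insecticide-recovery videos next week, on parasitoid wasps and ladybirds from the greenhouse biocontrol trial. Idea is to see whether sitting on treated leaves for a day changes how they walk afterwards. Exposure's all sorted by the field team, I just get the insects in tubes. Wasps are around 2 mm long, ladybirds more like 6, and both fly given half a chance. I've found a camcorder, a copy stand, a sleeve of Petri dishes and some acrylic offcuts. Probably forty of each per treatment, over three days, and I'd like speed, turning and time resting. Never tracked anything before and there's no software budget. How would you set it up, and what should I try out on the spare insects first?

I'd film one insect per closed dish, several dishes at once, lit from below. Put the camcorder on the copy stand above a sheet of white acrylic, or clear acrylic with tracing paper, raised over an LED lamp. Start with dishes of about 5 cm for wasps and 9 cm for ladybirds. A low ceiling discourages flight, so if you can cut the offcuts, make spacer rings about 2 to 3 mm deep for wasps and 5 to 6 mm for ladybirds, with clear lids.

Film the species separately at 1080p and 25 or 30 frames per second, with focus and exposure locked and interlacing off. Aim for at least ten pixels along the body, which means a view about 20 cm wide for wasps, or roughly six dishes. Include a ruler. Allow five minutes to settle, then record for ten.

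For free tracking, try ToxTrac on Windows, or TRex. Export the coordinates and calculate time resting, speed while moving and turning per centimetre walked. Measure turning only during movement, and away from the wall if possible, since jitter and circling the rim otherwise dominate it.

With the spares, first take one video all the way through to numbers, as that is where problems usually appear. Then practise loading without carbon dioxide or chilling, which both affect walking. Wasps will generally walk up out of a tube towards light, and ladybirds can be moved with a brush. Check that wasps can't squeeze under the lid and that the floor stays at room temperature. Film a dead insect too, and set your resting threshold just above its apparent speed. If they walk on the lid, lower it or try a thin, clear siliconising coat.

On the real days, mix treatments and untreated controls across every run and dish position, and keep the time since exposure consistent. Use fresh dishes to avoid carrying residue over. Record dead and knocked-down insects separately, so they aren't scored as resting.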